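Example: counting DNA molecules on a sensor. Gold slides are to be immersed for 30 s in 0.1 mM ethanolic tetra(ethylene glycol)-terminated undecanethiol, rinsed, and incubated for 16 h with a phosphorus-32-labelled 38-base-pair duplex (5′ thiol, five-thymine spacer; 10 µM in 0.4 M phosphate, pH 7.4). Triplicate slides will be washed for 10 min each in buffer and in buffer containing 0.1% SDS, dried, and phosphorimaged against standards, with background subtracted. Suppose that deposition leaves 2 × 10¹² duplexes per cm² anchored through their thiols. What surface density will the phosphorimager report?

The imager counts phosphorus-32 however it is attached, so DNA lying directly on the gold would be included. To raise your result by a quarter, though, about 5 × 10¹¹ untethered duplexes per cm² would have to survive both washes. The brief thiol treatment should cover much of the gold with ethylene glycol chains while leaving room for thiol insertion. Duplex DNA also keeps most of its bases paired away from the metal, and the buffer and SDS washes remove loosely held material. The thymine spacer has comparatively weak affinity for gold. I would expect a small excess, which a duplex without the thiol would measure.

The slides and standards could also differ in how efficiently their decays reach the screen. Gold backscatters beta particles strongly in bulk, but a typical sensor film is only tens to hundreds of nanometres thick, while these energetic electrons travel hundreds of micrometres in gold. The film therefore adds little, and absorption in the dried DNA layer is negligible. The glass beneath matters more, and standards on paper or plastic could differ by roughly 10 to 20%. Drying them on the same kind of slide removes that mismatch. Decay, at about 5% a day, cancels when the standards come from the same labelled stock and are exposed alongside the samples.

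Finally, washing could lose signal if the label is on the untethered strand. A 38-base-pair duplex in saline buffer at room temperature is far below its melting temperature, however, and 0.1% SDS should neither separate the strands nor break the gold–sulfur bond.

You should see about 2 × 10¹² duplexes per cm², or roughly 3.3 pmol per cm², within ordinary calibration error. That is one duplex per 50 nm², and it can reasonably be read as the end-tethered density.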